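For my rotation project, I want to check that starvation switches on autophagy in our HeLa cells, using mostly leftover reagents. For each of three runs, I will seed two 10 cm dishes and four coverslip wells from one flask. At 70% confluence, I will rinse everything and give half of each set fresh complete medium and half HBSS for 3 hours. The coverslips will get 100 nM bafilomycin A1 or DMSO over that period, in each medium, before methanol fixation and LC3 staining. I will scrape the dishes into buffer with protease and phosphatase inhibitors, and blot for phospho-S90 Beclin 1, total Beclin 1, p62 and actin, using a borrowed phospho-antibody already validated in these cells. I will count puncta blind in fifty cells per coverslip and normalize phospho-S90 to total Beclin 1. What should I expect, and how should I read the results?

More LC3 puncta in HBSS could mean either faster autophagosome formation or slower disposal, but our four coverslip conditions separate those possibilities. Bafilomycin blocks disposal, so the extra puncta that accumulate with it estimate traffic through the pathway. That logic needs cells with working lysosomes, an effective block and a low enough baseline, and HeLa cells given 100 nM for three hours should meet those conditions. Fresh medium keeps the controls from being partly starved, rinsing everything evens out handling, and methanol fixation suits LC3 staining.

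The blots are more likely to confuse us. The dishes get no bafilomycin, so they cannot establish flux alone, but the coverslips already do that job. We may see p62 fall only modestly, or not at all, because three hours is short and its level reflects synthesis as well as degradation. Phospho-S90 will probably rise relative to total Beclin 1. With a validated antibody and phosphatase inhibitors, we have little reason to suspect the measurement, although it reports an upstream signal whose timing need not match the puncta. Dishes and coverslips may also starve a little differently, but they share a flask and each has its own fed control, so we can compare the direction of their responses.

We expect few puncta in fed cells, more with either HBSS or bafilomycin, and the most with both. Fifty cells should give a reasonable coverslip mean, though our replicates are the three runs, so consistency will tell us more than a p-value.

We can go ahead as planned. Within each run, we will subtract mean puncta per cell in DMSO from the mean in bafilomycin, separately for each medium. A consistently larger difference in HBSS means starvation increased autophagic flux, with higher phospho-S90 and lower p62 as support, and a flat p62 band would not overturn it. More puncta in HBSS without that larger difference would leave induction unproven.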